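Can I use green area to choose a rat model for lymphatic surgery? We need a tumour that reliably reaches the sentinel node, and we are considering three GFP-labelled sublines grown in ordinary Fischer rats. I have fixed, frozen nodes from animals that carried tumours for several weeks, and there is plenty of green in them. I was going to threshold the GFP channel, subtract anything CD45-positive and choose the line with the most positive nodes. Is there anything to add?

You could end up choosing a line whose glowing nodes contain no tumour. Follicular dendritic cells can store reporter protein draining from the primary, and because they are CD45-negative, your subtraction leaves them in. Poor and efficient spreaders may then look alike.

Stain at least three separated levels for CD21/35 and IgD, or rat-validated equivalents, to reveal these networks and their follicles. Discard lacy GFP that follows the networks. Use CD169 and LYVE-1 on neighbouring sections to locate macrophages and lymphatics, and discard macrophage speckles too. On coded slides, accept only whole, marker-negative cells with a DAPI-stained nucleus and green-filled cytoplasm, taking confocal stacks near follicles.

Set your positivity cutoff beforehand, and calculate burden as 100 × summed confirmed tumour area / summed node area. Compare rats with similarly sized primaries so that you do not simply select the fastest grower.

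The evidence comes from tdTomato in one mouse model, so GFP in rats is an extrapolation. Measure the network-associated green separately to learn how much it matters in your animals.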